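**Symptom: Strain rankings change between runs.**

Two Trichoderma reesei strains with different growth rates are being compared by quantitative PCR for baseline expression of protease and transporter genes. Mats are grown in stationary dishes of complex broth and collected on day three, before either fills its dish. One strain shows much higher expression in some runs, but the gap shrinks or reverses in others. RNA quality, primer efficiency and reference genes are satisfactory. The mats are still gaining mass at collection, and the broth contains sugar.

**Likely cause:** The cultures may have different amounts of free amino acids left. A mat can consume about half while it still looks small, then continue gaining mass after the supply ends, possibly by using reserves. Open surface and residual sugar do not exclude this. Letting both strains run out is no remedy, because their responses may differ.

**Fix:** Decide when to harvest from the amino acids measured in the spent broth.

1. Standardize the medium batch and depth, and keep an uninoculated portion.
2. For each strain, collect pilot broth samples between about 10% and 80% coverage. For round mats, coverage = (mat diameter / dish diameter)². A mat spanning 45% of the dish covers about 20%.
3. Remove hyphae by filtration and precipitate the protein. Measure free amino acids and ammonium with an amino acid analyzer. Ninhydrin read against glycine costs less but includes ammonium in its signal.
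4. Divide each spent concentration by the uninoculated concentration.
5. Schedule each strain for a coverage that leaves roughly half or more, trying 20% first. Combine small mats if RNA yield is low.
6. Freeze and test broth from every dish in the real experiment. A vigorous inoculum can bring depletion forward, so the pilot alone is insufficient.
7. Exclude cultures outside a range fixed before measuring expression. A range of 40–70% remaining is a plausible choice that has not been validated.
8. Check that the strains have similar residual concentrations, and report these with the expression data.

**Limits:** The 20% starting point comes from oomycetes in rye broth about 3 mm deep. Calibrate it for your strains and medium, and follow whichever nutrient is exhausted first. It does not carry over to shaken flasks, agar or host tissue. The onset of starvation responses is uncertain, so check whether an earlier harvest gives the same ranking. Record sporulation too, since it also changes expression in older mats.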